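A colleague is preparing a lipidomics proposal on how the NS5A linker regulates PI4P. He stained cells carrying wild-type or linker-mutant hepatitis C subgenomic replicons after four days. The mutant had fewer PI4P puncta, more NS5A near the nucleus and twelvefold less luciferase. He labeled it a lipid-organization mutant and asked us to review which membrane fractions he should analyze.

Most people would first confirm that label with plasmid expression, but either outcome can differ from what replicating cells show. Before choosing fractions, he should image both replicons beside two equally impaired domain II mutants. He should match viral protein levels and day-four luciferase divided by its four-hour value, relative to wild type. Only changes absent from those controls support his premise. He should score position separately from counts, because PI4P puncta can dwindle without redistribution. Evidence across laboratories is mixed, so he should repeat the comparison before committing samples.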